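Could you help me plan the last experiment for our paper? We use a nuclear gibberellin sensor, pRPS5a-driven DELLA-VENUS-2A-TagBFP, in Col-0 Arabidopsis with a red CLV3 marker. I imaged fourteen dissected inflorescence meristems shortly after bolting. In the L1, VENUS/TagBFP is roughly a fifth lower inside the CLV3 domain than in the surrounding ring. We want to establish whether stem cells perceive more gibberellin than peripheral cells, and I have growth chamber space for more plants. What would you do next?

Your central ratio reflects any gibberellin-driven degradation on top of the reporter's own baseline. Under pRPS5a, VENUS-2A-TagBFP dips at the meristem center with no DELLA attached, for reasons still unknown. That could explain part or all of your difference, so give the chamber space to controls.

1. Make nuclear, nondegradable versions, keeping the promoter, linker and fluorophores. Include a degron-free one, because a gibberellin-insensitive DELLA fusion may be silenced. Confirm meristem fluorescence in the generation you image.
2. Image these alongside fresh sensor plants with identical settings, registering L1 nuclei on CLV3 and the primordia.
3. Scale each control apex to its peripheral median and average in bins fine enough to resolve the CLV3 domain. Publish this map next to the sensor's.
4. Compute center/periphery per plant from raw ratios, then divide the sensor mean by the control mean. Bootstrap plants from both lines, and make your claim only if the interval falls clearly below one.
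5. Verify that applied gibberellin lowers only the sensor's ratio.

A real central signal may remain. A gibberellin FRET sensor would provide independent evidence about concentration, although degradation also depends on receptors.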